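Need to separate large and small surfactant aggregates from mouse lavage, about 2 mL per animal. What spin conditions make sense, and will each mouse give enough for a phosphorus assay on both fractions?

Use 40,000 × g for 15 minutes at 4°C. One adult mouse should give enough for both fractions with a microscale phosphorus assay. Expect very roughly 100 to 300 nmol of total phospholipid, with the small aggregates usually limiting.

1. Lavage with saline, since PBS interferes with the assay, and omit EDTA, which alters aggregate structure. Record the recovered volume.
2. Spin the fresh lavage at 150 × g for 10 minutes at 4°C to remove cells. Harder spins lose large aggregates. Save a tenth of the supernatant for total phospholipid.
3. Spin the remainder at 40,000 × g before any freezing. Mark the tube's outer side, because the pellet can be hard to see.
4. Collect the supernatant as small aggregates and resuspend the large aggregate pellet in 200 to 300 µL saline.
5. Extract both by Bligh and Dyer, using the entire supernatant, and dry the organic phases.
6. Run a scaled-down Bartlett or Rouser assay in acid-washed glass, with standards from about 1 to 50 nmol and an extracted saline blank.

Try two spare samples first and check that the fractions add up to the total. If the small aggregates are near the blank, assay the whole extract in one tube, or pool pairs of mice and count each pool as one replicate.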